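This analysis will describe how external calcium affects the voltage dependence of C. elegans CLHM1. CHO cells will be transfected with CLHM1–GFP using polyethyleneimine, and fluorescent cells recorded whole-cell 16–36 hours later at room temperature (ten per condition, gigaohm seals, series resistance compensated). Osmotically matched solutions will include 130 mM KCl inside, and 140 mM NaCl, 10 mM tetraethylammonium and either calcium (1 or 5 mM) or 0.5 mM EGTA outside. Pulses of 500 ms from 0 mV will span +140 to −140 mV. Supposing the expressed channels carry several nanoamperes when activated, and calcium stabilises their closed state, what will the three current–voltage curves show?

End-of-pulse current will be divided by cell capacitance and plotted against voltage. CLHM1 discriminates poorly between sodium and potassium, so all three curves should reverse near 0 mV. Depolarisation favours opening, and if calcium stabilises the closed state, more calcium means that a larger depolarisation is needed.

Removing calcium can also loosen seals, and the resulting leak could resemble open channels. However, even a 1 GΩ seal passes only 0.14 nA at 140 mV. While seals remain in that range, leak is too small to change the ordering of curves that reach several nanoamperes.

Activation should therefore move to more positive voltages as calcium rises. EGTA will give the largest currents and the least rectification, with the most inward current at negative voltages. In 1 mM calcium, the curve will rectify outwardly, with little inward current and a steep rise on depolarisation. In 5 mM calcium, that rise will begin further to the right, giving the smallest current at a given positive voltage.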